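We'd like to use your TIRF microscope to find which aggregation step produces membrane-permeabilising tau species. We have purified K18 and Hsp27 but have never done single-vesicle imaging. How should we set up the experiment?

I'd sample a K18 aggregation time course and measure calcium entry into tethered vesicles, then repeat with Hsp27.

1. Hydrate POPC containing 20% POPS and 1% biotinylated lipid with 100 µM Cal-520 salt in calcium-free HEPES saline. Freeze-thaw five times, extrude at 200 nm and remove free dye by gel filtration.
2. Tether the vesicles through neutravidin on plasma-cleaned coverslips coated with PLL-PEG and PLL-PEG-biotin.
3. Using 488 nm excitation, image the same fields in buffer containing about 1 mM calcium, ten minutes after adding sample, and after ionomycin. Express each vesicle's increase as a percentage of its ionomycin increase.
4. Aggregate 10 µM freshly gel-filtered K18 with 2.5 µM heparin and 1 mM DTT at 37 °C, following ThT in parallel. Test fresh aliquots from lag phase to plateau, titrating from 10 to 500 nM.
5. Add 1 to 5 µM Hsp27 at the start or midway through growth. Also add it to active aliquots just before imaging. A chaperone may neutralise existing species, so lost activity alone won't tell you which step made them.

Activity rising well before fibril mass suggests primary nucleation, a rise and fall with fibril growth rate suggests secondary processes, and activity following fibril mass implicates fibrils. Track strong and weak responses separately, as their origins may differ. Test each assignment by adding 1 to 5% seeds to bypass primary nucleation and fitting kinetics at several K18 concentrations. If available, try an unrelated secondary-nucleation inhibitor, which should spare primary products.

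Spend your first session on buffer and ionomycin alone, then check monomer, heparin and Hsp27 separately. Match osmolarity throughout, since mismatches can cause leakage.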